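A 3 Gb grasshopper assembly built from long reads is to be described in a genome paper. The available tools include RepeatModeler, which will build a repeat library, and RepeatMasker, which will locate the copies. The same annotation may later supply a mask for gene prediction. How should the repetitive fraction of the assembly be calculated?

Start from the quantity wanted: the number of bases lying in any repeat, divided by the assembly length, G. Repeats occur as scattered copies, such as transposons, and as head-to-tail arrays. A base enters the count only if some search detects it.

Let R be all the bases that RepeatMasker reports, including simple and low-complexity hits. Then |R|/G is a fair total only if few repeated bases lie outside R. That condition fails in the large long-read assembly of the slug *Deroceras laeve*, where RepeatModeler plus RepeatMasker finds almost no satellites and misses most tandem sequence. Tandem Repeats Finder (TRF) adds over a quarter of that assembly. The amount need not carry over to a grasshopper, but R cannot reveal its own omissions, so a large long-read assembly calls for a second search by default.

The procedure follows from this.

1. Obtain R by building the library and running RepeatMasker normally.
2. Since interspersed repeats are already counted, replace them with Ns in a copy of the assembly.
3. Run standalone TRF, which requires no library, on that copy. It reports units only up to the chosen maximum period, so record this and the other settings.
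4. One array can appear at several periods, and summing the hits would count it repeatedly. Merge overlapping intervals to obtain the set T.
5. Because T and R can share bases, take their union:

Total repeat fraction = |R ∪ T| / G

Fraction added by TRF = (|R ∪ T| − |R|) / G

The second fraction measures how much the answer depends on the tandem search. If it is large, softmasking (lowercasing) the union for gene prediction is something to try on one chromosome, as a benefit to gene models is unproven. Extend that mask only if the additions largely spare transcript-supported coding exons.

For the paper, report the union as the total and give the TRF addition its own category.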